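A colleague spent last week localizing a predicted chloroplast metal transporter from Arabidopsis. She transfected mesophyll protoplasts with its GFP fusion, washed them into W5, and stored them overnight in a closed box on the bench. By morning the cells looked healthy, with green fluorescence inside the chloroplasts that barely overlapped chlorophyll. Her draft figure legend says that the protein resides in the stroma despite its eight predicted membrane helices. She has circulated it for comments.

The legend goes beyond the evidence, mainly because of the box. Cells kept dark still import chloroplast proteins, yet may fail to pass them on to the thylakoids. Even eight helices would not rule out a protein stranded on its way.

She should repeat the transfection and give half the cells 12 hours of growth light while the rest stay boxed, all at 22 °C. For an overnight run, the leaves should come from plants on a reversed 12-hour day, so the cells receive light when they expect it. She also needs a co-expressed inner envelope marker to exclude the envelope, and a soluble stromal control under each treatment.

Roughly 16 cells per treatment should be scored against both chlorophyll and the envelope marker. A chlorophyll correlation climbing toward 0.7 in light, with the soluble control still separate, would change her legend to thylakoid association. A stromal pattern under both treatments would support her present reading. Either is possible, as the effect of light is known from just one protein and its shortened forms.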